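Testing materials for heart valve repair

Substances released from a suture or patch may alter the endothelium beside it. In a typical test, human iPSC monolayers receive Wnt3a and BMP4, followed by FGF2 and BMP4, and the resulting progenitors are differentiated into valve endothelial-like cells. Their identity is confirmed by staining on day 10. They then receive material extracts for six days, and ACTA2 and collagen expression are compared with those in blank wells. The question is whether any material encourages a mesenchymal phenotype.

An extract can be judged only against a blank that remains endothelial, and this depends heavily on how the cells were specified. The combination of VEGF, BMP4 and TGFβ1 can give convincing endothelium with scant ACTA2 on day 10 that loses its markers unprovoked by day 16. The likely reason is that the last two factors promote mesenchymal transition. As blanks come to resemble treated wells, an active extract can appear harmless. Onset varies among laboratories, but batches made this way should be replaced unless their stability has been demonstrated.

For these progenitors, VEGF is sufficient by itself. Seed them onto Matrigel on day 4 at 100,000 cells/cm², using E6 containing 100 ng/mL VEGF-165 and, for the first day only, 10 µM Y27632. Renew the E6 and VEGF on alternate days until day 10, with no BMP4, TGFβ1 or FGF2. Close to nine cells in ten should express each of GATA4, PECAM1 and NFATC1. Confirm this by flow cytometry, because the yield does not carry over to every monolayer protocol.

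Save a day-10 sample and divide the remaining wells into three groups. Blanks continue in E6 with 100 ng/mL VEGF, as lower doses are unproven. Test wells receive that medium plus extract. Positive controls receive E6 with 100 ng/mL FGF2 and 50 ng/mL TGFβ1, without VEGF.

On day 16, examine the blanks first. They should match the saved sample in cobblestone shape, PECAM1 and nuclear NFATC1, with little increase in COL1A1, POSTN, CDH2 or TWIST1. An ACTA2 background near 15% is expected, rising to about half in positive controls.

The recipe has a narrow evidence base, and laboratories differ in their experience, so qualify every line and stain blanks at intermediate times. The cells are also less mature than the adult endothelium that an implant would contact.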